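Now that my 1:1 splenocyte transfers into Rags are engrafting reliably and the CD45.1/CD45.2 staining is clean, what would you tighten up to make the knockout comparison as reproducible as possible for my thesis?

The biggest gain is a control arm of CD45.2 wild-type littermates against the same CD45.1 competitor. In CD45.2 Rags, CD45.1 CD8s can finish severalfold ahead of wild-type CD45.2 CD8s while CD4s and B cells stay even, which can look like a reproducible CD8-specific knockout defect. The size varies, so run that arm in every experiment as your real baseline. With the transfer itself working, I'd leave the technique alone and standardise the rest.

1. Replicate donors as well as hosts. Aim for three independent experiments with fresh, age- and sex-matched donors and four or five recipients per arm, since hosts sharing a mix mostly measure technical variation.
2. Measure every input. Balance the mix on the subset you care about, stain the leftovers, and record CD44 and CD62L, because memory-like cells expand differently.
3. Keep your working dose, route and timing constant. Hold cells on ice, resuspend before each injection, and alternate between arms.
4. Match hosts for age and sex, and mix arms within cages, since microbiota affect expansion in Rags.
5. Fix the readout days, for example a day 14 bleed and spleen and nodes on day 21. Use counting beads and aim for at least 1,000 donor events per subset. Weigh the mice weekly, particularly in longer runs where colitis can develop.
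6. Make one titrated antibody cocktail with 20% extra, and reuse your cytometer settings and gating template after bead QC.
7. Decide the analysis and exclusions now. For each lineage, divide each output knockout to competitor ratio by its input ratio and log transform it. Do the same for the littermate arm, and compare arms using donor means or a mixed model, with experiment as a block. Plot every mouse, coloured by experiment.

Confirm a CD8 phenotype by swapping markers or transferring knockout and littermate cells into separate hosts, though separate transfers can miss defects that require competition. If the donors differ in activation state, repeat the key comparison with sorted naive T cells. If you want to claim an effect beyond lymphopenic expansion, add a transfer into intact CD45.1/2 hosts, or mixed marrow chimeras for development, each with its own wild-type arm. Start that cross early, as it takes about ten weeks to yield usable mice.

Freeze a piece of tissue from every donor, too, so you can recheck the genotype if one experiment looks odd while you're writing up.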